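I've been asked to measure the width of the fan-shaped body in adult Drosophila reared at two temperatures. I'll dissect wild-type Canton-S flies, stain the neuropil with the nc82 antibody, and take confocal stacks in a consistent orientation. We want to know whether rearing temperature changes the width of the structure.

Do I need a second line to trust these widths? That concern arises when a partial arbor is known from a single driver. In one split-GAL4 line, fan-shaped body arbors reportedly stop short even though the same types look complete elsewhere, so repeated examples could mislead.

My flies carry no driver or reporter, though, and the antibody outlines the neuropil itself. There is no labeling line to validate.

I'll process the groups together, measure edge to edge at matching landmarks with the temperatures hidden, and compare the widths directly.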